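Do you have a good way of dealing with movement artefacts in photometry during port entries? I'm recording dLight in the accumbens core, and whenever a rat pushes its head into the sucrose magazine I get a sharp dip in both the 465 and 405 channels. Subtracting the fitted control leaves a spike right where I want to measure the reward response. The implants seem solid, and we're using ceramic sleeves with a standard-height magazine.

The sleeve or patch cord is probably hitting the top of the magazine, briefly bending the fibre or opening the connection. That dims both channels, and a whole-session fit, dominated by bleaching, scales the dip wrongly and leaves your spike. I'd fix the contact first.

1. Film a few entries from the side. Then, with the rat away from the port, gently press the connector and flex the cord separately to see which reproduces the dip.

2. Give the implant clearance with a tall or open-topped magazine, or bring the cup forward so the headcap stays outside. This is the likeliest cure. Check that the entry beam still triggers, or add a lickometer.

3. Tighten the connection. Use fresh sleeves, clean both ferrule faces and check through the slit that they touch. Cover the joint with black tubing, and move to a locking connector if it still slips.

4. If flexing the cord causes the dip, replace it and adjust the slack or counterbalance so it neither pulls nor kinks at the port. Try bypassing any rotary joint for one supervised session.

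For existing recordings, remove bleaching from each channel separately, then fit 405 to 465 with robust regression. Light loss is multiplicative, so divide by the fitted control if you currently only subtract it. Filter both channels identically, because a small timing mismatch turns a sharp dip into a spike. Bear in mind that 405 nm isn't a true isosbestic point for dLight, so correction may remain imperfect. Mask any remaining artefacts using a fixed threshold on the 405 signal across all conditions, and don't interpolate through the reward window.

To validate the fix, compare rewarded and unrewarded entries in both raw channels, ideally adding a rat expressing GFP or a dopamine-insensitive sensor. If some artefact survives, deliver sucrose one to two seconds after entry, or through an intraoral cannula, to separate reward from head movement.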